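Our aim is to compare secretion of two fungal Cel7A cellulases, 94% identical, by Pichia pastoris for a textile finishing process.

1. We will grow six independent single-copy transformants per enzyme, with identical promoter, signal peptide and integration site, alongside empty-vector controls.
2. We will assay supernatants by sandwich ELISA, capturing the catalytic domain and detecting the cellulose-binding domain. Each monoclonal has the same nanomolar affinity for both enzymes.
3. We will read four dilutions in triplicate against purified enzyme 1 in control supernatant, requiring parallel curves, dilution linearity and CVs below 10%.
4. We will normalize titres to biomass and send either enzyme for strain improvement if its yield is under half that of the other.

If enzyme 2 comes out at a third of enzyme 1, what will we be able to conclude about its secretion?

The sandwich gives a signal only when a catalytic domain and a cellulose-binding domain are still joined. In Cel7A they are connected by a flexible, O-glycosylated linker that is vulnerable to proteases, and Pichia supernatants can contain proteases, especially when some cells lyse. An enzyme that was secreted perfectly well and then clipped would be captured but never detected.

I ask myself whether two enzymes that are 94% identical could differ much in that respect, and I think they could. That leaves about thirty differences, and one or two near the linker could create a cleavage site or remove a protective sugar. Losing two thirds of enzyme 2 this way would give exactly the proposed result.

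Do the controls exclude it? They do not, and they leave a more basic question open. Would equal amounts of the two intact enzymes give equal signals? The affinities describe each antibody binding alone, whereas the detector here must bind an enzyme that is already captured. Differences in shape or linker sugars could leave fewer binding domains accessible on captured enzyme 2. If that fraction were constant, the curves would still be parallel, linear and precise. With only enzyme 1 as the standard, a third of the response would look exactly like a third of the protein.

So I could not yet conclude that enzyme 2 is secreted less, or even that less intact enzyme is present. I would purify some full-length enzyme 2 from Pichia, quantify both standards by A280, and reread each enzyme against its own standard in control supernatant. A stained gel of the deglycosylated supernatants would also reveal substantial clipping. I would send enzyme 2 for strain improvement only if its yield per biomass remains under half and cleavage does not explain the shortfall.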